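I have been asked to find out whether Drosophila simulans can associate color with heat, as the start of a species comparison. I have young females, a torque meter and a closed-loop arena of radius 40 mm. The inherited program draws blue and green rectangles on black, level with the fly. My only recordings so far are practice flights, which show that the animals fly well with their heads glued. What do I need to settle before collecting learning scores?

Above all, I need to move the rectangles up so that their centers sit about 20° above the eye's equator. In melanogaster, colors shown at or below eye level on black can leave virtually no memory, although discrimination and heat avoidance look fine. If I kept this display, I could mistake a poor layout for a species that cannot learn.

Rectangles spanning +10° to +30° need edges at 0.176R and 0.577R, which here means about 7 and 23 mm above the eye. My gluing matters too, since each degree of upward head pitch costs about a degree of frontal retinal elevation. I will level each head under a scaled eyepiece, with the clamp angled as it is during flight.

I cannot assume simulans shares an optimum drawn from one strain in one rig. I will give separate groups centers at −20°, −10°, 0°, +10°, +20° and +30°, and calculate (safe time − punished time)/total time with the heat off. After a Kruskal-Wallis comparison, I will retest the best position in untrained animals before comparing species.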